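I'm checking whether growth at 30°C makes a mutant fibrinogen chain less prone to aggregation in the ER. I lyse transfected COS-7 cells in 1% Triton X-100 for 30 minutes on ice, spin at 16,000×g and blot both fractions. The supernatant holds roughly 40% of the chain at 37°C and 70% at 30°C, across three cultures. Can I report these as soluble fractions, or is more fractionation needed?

Report them as Triton-soluble fractions, using the spin you already have. For each culture, correct for cell equivalents and calculate supernatant / (supernatant + pellet), then compare the two temperatures.

A 16,000×g supernatant becomes misleading when cells are gently permeabilized with digitonin and the released protein is called cytosolic. Transport vesicles survive that treatment and remain suspended, so their cargo is counted as though it had crossed a membrane. That experiment needs a 100,000×g spin, a vesicle marker such as ERGIC-53 and a protease accessibility test.

Your lysis in 1% Triton X-100 dissolves both the ER and its transport vesicles. No sealed carriers remain to hide the chain, and you are deliberately collecting luminal protein in the supernatant. Testing for vesicles would add nothing.

Make sure that the pellets dissolve completely in SDS sample buffer and that the bands lie within the linear range of detection. Show the individual replicates and state the detergent and spin conditions, since they define what soluble means here.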